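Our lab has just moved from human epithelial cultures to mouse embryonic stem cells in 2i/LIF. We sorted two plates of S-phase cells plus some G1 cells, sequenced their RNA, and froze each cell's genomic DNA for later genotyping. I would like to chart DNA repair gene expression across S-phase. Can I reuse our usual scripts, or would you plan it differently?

Thaw that DNA, because it can stage each cell directly. Your epithelial progression markers are unlikely to transfer. If your scripts use Seurat's defaults, expect G1 to dominate when the S-phase plates are scored alone. Any cell with two negative scores gets that label, which can mean a majority instead of the quarter you would predict from zero-centered scores. The handful called S or G2/M will probably be early or late S, respectively.

Amplify the DNA and sequence roughly four million reads per cell. Normalize 40–80 kb bins to your G1 cells and call replication with a two-state hidden Markov model. After dropping X, abnormal chromosomes and blacklisted regions, calculate 100 × replicated bins / analyzed bins and keep scores of 10–90%.

Regress log expression on this score using generalized additive models. Select genes at a 0.01 false discovery rate with TPM of 1 or more in at least 20% of cells. Confirm that their diffusion map follows the score and that Plk1 climbs in independent stem cell data. Evidence across lines is limited, so also plot your default labels against replication.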